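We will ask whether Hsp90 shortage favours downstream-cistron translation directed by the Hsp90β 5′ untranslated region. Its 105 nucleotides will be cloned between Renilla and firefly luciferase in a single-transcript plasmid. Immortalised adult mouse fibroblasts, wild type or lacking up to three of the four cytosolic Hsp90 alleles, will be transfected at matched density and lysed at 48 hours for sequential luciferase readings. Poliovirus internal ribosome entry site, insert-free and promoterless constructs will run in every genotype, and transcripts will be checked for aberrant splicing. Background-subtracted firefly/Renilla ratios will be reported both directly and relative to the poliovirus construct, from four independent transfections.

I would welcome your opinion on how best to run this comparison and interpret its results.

In a bicistronic reporter, Renilla reports cap-dependent translation and firefly reports downstream initiation on the same messenger RNA. Genotypes might accumulate different amounts of transcript, but that scales both signals together and cancels in the ratio. Only separate firefly-encoding transcripts would escape this, and your promoterless and splicing controls address those.

Run the comparison as planned, keeping readings in the linear range and treating each transfection as one replicate. A ratio above the insert-free control that rises with allele loss indicates relatively favoured downstream translation. A rise relative to poliovirus suggests selectivity for the Hsp90β sequence. Show both luciferases separately too, because the ratio also increases when cap-dependent translation falls.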